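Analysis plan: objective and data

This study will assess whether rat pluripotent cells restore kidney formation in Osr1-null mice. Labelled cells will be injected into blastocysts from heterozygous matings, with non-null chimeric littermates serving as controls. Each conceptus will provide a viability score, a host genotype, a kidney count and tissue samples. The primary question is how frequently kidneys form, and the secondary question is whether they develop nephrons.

The endpoint will be E13.5. Later sampling could miss all rescues, because the necessary rat contribution, around 30–40% of tail cells, appears lethal by about E14.5.

We will plot kidney count against tail chimerism measured by flow cytometry. As the threshold is uncertain, we will bracket it using the lowest null value with kidneys and the highest without. The proportion of live null chimeras with kidneys will be reported on each side. Absent kidneys will be deemed inconclusive if no null reaches about 30–40%. Nephron formation will be assessed after five to seven days of organ culture.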